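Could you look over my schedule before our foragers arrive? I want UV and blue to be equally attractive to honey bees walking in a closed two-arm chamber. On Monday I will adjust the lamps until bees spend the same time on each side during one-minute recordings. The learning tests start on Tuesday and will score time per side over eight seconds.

Equalising time over a long recording is customary, but it will probably bias your short tests towards blue. UV appears to hold bees longer, so you end up dimming it until only about a third enter it first.

Calibrate over eight seconds instead. At several intensity ratios, calculate (UV time − blue time)/(their sum), fit it against log ratio, and take the zero. Chambers may differ, so confirm with fresh bees, inspecting first entries and second-by-second occupancy separately. If either remains skewed, judge learning against controls given identical light exposure.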